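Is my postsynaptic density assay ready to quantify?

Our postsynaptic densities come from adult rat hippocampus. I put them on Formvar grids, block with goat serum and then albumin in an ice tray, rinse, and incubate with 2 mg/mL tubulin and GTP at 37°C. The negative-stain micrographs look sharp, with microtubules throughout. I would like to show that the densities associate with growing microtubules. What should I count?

Hold off on counting, because those microtubules may be attached to the Formvar. A film blocked only in the cold can be sticky at 37°C, producing accidental contacts with your densities.

Make new grids. After your cold blocks and rinse, **block for another 15 minutes at 37°C in 10% goat serum**. Include protease inhibitor cocktail at 1:100 in both serum steps. Rinse briefly, add tubulin, and fix after about 5 warm minutes. Prewarming in buffer is no substitute, since it would leave any newly exposed sites uncovered.

The size of the bias is not established, so measure your background. Count microtubules per random field on sample-free grids given no block, the cold blocks, or cold and warm blocks. Unblocked grids confirm assembly. Fully blocked ones should be nearly bare, and otherwise need a longer warm block and another check.

Now score the fraction of densities touching microtubules against identically blocked latex beads of similar size. Use tubulin-only grids to set a size cutoff excluding look-alike particles, starting near 200 nm, and check whether GTP alone damages the densities.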